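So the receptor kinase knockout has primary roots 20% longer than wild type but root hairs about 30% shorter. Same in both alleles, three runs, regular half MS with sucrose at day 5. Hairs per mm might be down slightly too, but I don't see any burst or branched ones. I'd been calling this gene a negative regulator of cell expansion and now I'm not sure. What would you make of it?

I'd drop the general label. With two alleles agreeing, you can say the gene restrains primary root growth and promotes root hair elongation on this medium. Those are compatible, since hairs extend by tip growth and root cells by diffuse growth. The kinase could act separately in each, though reduced auxin or ethylene response would explain both. So could overactive proton pumps, which lengthen roots but can acidify weakly buffered medium enough to shorten hairs.

Measure mature epidermal cell length first. Longer cells would support a role in limiting diffuse expansion and could explain fewer hairs per mm, since 20% longer cells give about 17% fewer. If lengths are unchanged, look at meristem size and cell production.

Compare your regular plates with 10 mM MES at pH 5.7 too. If the knockout's hairs recover, suspect acidification, and your label may still hold.

Then transfer seedlings to about 0.1 to 1 µM ACC or 10 to 100 nM IAA. A blunted response relative to wild type would implicate that pathway, while normal responses would send me to filming hairs for growth rate and duration.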